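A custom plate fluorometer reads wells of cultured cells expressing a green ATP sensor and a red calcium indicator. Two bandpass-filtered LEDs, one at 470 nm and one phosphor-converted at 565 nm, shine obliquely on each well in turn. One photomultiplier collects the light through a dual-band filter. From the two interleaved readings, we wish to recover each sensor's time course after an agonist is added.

The photomultiplier sums both emission colors. Let G and D be the green and red signals under their intended excitation. After blank subtraction,

F470 = G + C × D

F565 = D + V.

Here C describes direct blue excitation of the red indicator, and V is green fluorescence during the 565-nm pulse. Absorption spectra suggest V ≈ 0. However, the LED has a second peak near 425 nm, possibly outside its bandpass's blocking range, and violet light excites green sensors.

The usual subtraction therefore yields F470 − C × F565 = G − C × V, while the red fractional change becomes (ΔD + ΔV)/(D0 + V0). The calcium response is both diluted and mixed with ATP signal. Nor is V necessarily proportional to G, since sensors can respond differently under violet light.

V must therefore be removed optically, with a 450-nm longpass after the 565-nm LED. Its size is unknown beforehand, so read green-only wells with and without that filter. A decrease exceeding ordinary transmission loss means earlier plates need rerunning.

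Then D = F565 and G = F470 − C × F565, where C is the slope of F470 against F565 for purified red protein at matching illumination settings.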